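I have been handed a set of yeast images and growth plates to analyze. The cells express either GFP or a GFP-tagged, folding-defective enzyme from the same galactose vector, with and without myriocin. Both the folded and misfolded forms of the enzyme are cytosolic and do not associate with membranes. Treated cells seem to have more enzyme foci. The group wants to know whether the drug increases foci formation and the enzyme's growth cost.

My first question is whether plain GFP is a fair comparison. It would fall short for an overexpressed protein bound for the plasma membrane. When sphingolipid synthesis is disrupted, even harmless GFP with a membrane anchor can collect in puncta and impair growth while soluble GFP looks normal. A claim of specificity then needs an inert control sent to the same membrane.

This enzyme stays in the cytosol whether or not it folds, so it has no membrane delivery step to go wrong. Soluble GFP already shares its compartment, and I can use the controls I have.

I will check expression levels, then count the fraction of cells with foci in all four groups, using blinded images from the same induction time and one detection threshold. Independent cultures will be my replicates. Separately, I will divide treated growth by untreated growth for each construct. If the enzyme's ratio is reliably below GFP's, I will report that myriocin increases its growth cost. I will report the foci as their own result, since foci need not be harmful.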